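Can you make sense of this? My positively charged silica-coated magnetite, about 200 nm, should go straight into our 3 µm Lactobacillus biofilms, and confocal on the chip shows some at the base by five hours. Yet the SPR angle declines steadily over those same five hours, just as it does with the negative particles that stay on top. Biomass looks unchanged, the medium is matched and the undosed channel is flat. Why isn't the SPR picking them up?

It may be picking them up in the dip's depth. SPR sees only the bottom 300 to 400 nm, where dosing can swell or loosen the film without changing biomass. That can lower the angle for hours whether or not particles penetrate. Particles arriving there absorb and scatter light, making the dip shallower even as the angle falls.

From your existing full curves, without rescaling them, plot the change in minimum reflectivity since injection, minus the undosed channel. A sustained rise, perhaps with broadening, for only the positive particles suggests arrival, provided size and dose are similar. Restructuring can also raise it, so keep the confocal check. If possible, run for 24 to 48 hours and see whether the angle climbs above baseline.

If the minimum stays flat, too few particles may be in range. Confocal depth resolution is 500 nm or worse, so particles "at the base" could be sitting on the first cell layer. Inject the positive particles over bare gold, where deposition should raise the angle, and check their size and zeta potential in medium, which can aggregate them or reverse their charge.

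The decline could also come from something in both stocks, such as residual solvent or surfactant. Run matched biofilms with particles and with their particle-free supernatant, pulling the particles out magnetically and swapping the control's medium identically. If the supernatant reproduces the decline, wash the stocks into fresh medium. If only particles do, the film is responding to them, so try a lower dose.

If SPR still shows no difference, use confocal for penetration and an iron assay for total retention.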